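Anyone harvesting after the usual week might dismiss mouse granulocyte-monocyte progenitors as a poor source of the immune sentinels called dendritic cells. Their output actually peaks after the second week, probably because they pass through several intermediate stages.

A materials scientist can be fooled as easily. Reactive bone ceramics that all spare red blood cells for an hour may destroy very different proportions by the next day, possibly by gradually changing the liquid. Both observers leave before the informative part.

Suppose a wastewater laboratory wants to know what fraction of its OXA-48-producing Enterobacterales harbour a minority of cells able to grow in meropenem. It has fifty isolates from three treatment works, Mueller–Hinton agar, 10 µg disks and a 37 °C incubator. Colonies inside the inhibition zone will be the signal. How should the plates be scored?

Any such fraction requires deciding when nothing means no, and a cutoff suited to vigorous performers puts the stragglers in the wrong column. Here the lawn is the one-week crop, while survivors near the disk resemble the late progenitors. The conventional overnight reading would risk too low a fraction.

These bacteria can leave a zone empty at 20 hours and dot it with colonies by 40. Photograph at 18–20 hours, treat empty zones as undetermined, and score the same plates again at 40. Because antibiotics can fade meanwhile, include a susceptible strain and a meropenem disk with 5 µg avibactam, which blocks the OXA-48 enzyme. If both zones remain empty for the full period, fading alone is an unlikely explanation for late colonies.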